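Read hastily, a Sirt4 assay suggests that every nicotinamide released from the enzyme's cofactor marks one peptide converted. But a hydroxymethylglutaryl peptide also provokes cofactor breakdown while staying unchanged, and a peptide-free blank misses this. Whenever a side reaction feeds the same readout as the intended one, the intended one gets too much credit.

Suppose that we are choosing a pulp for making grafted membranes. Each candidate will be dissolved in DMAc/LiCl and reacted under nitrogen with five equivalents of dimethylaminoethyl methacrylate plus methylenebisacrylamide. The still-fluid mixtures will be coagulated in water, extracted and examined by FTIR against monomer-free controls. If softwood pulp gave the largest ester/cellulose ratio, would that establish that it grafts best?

Here the shared readout is ester absorption, and the side reaction is the crosslinking of monomer into free microgel. Leaving out monomer abolishes both reactions, just as leaving out peptide does. Once enclosed in coagulated cellulose, the gel resists extraction and can supply most of the signal, so the winning pulp might merely be the batch with the most gel.

The enzyme assay can be corrected with a factor measured for each substrate. Here the interfering material consists of roughly 30 µm particles, which can be physically removed before water is added. Rank the pulps as follows.

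1. Dilute each mixture fivefold with DMAc containing about 6.6 wt% LiCl.
2. Centrifuge for 10 minutes at 1,450 × g, and keep the pellet.
3. Filter the supernatant through a 10–16 µm sinter.
4. Precipitate the filtrate in water. Soak this solid and the pellet separately for about five days, changing the water, and vacuum-dry.
5. Check that the pellet lacks cellulose's 897 cm⁻¹ band, since otherwise the soluble fraction may be unrepresentative.
6. Compare pulps by the soluble fraction's 1724/897 cm⁻¹ ratio.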